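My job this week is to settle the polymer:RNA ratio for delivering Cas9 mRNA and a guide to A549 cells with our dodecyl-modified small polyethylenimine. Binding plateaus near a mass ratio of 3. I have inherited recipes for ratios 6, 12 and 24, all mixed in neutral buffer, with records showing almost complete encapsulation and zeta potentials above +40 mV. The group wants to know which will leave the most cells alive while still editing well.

A quick answer would call ratio 6 safest because it contains the least polymer, and that could put the worst preparation first. These greasy polycations can capture all the RNA and still clump when polymer is scarce, even at that charge. Clumps probably sink onto the monolayer, increasing expression and cell death together. Settling follows v = Δρgd²/(18η), with Δρ the excess density, g gravity, d diameter and η viscosity, so tripling the diameter means ninefold faster settling at equal density.

What I am missing is size. I will measure all three after our real incubation time, in buffer and medium, before predicting anything. If ratio 6 is micron-sized, I will mix identical amounts at pH 7.4 and 5.4 and compare size and viability, including wells with only buffer or only polymer. If acid shrinks the particles and spares the cells, polymer dose alone cannot explain the damage. That implicates aggregation, although pH could have other effects.

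Then I will compare editing among the dispersed, tolerated preparations. I would move to ratio 12 before adopting acidic mixing, which might cost about half the editing. That estimate rests on little evidence, so I will check ours.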